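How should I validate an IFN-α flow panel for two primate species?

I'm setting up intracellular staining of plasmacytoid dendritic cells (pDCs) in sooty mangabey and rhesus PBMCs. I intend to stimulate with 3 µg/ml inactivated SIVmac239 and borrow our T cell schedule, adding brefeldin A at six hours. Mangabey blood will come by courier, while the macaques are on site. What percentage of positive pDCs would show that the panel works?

Best answer: Your signal comes from IFN-α held inside the cell, and anything secreted before brefeldin A arrives is lost. This response starts early. PBMC IFN-α mRNA is up several hundredfold at two hours in both species, then falls in mangabeys while peaking near four hours in macaques.

Move your block to two hours, at 10 µg/ml, and stain at 18 hours. Earlier blocking seems more sensitive in both species, though that rests on anecdote. So does the warning that mangabey pDCs respond much less after a few hours' delay, but I'd still isolate and stimulate near the animals and match handling times.

Expect around 40% of mangabey pDCs and two-thirds of macaque pDCs to stain, so a gap doesn't mean the panel has failed. Include unstimulated wells and 10 µM CL097, a TLR7 agonist that should give a little over half in both.

If staining is poor, split draws from several animals of each species between immediate and four-hour-delayed processing, and block at two, four or eight hours. Keep whichever conditions lift the signal without lifting background, and judge the panel under those.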